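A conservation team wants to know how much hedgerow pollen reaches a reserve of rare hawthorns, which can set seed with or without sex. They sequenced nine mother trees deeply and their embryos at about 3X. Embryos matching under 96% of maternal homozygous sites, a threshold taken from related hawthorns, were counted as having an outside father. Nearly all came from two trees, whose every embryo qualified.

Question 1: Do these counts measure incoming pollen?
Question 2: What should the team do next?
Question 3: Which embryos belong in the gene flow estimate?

Answer 1: At low coverage, some genotypes mismatch their own DNA enough to mimic outside paternity, even when ploidy, depth and kit match well-behaved relatives. The counts could therefore exaggerate pollen flow.

Answer 2: Sequence one to three fresh libraries of each mother's DNA exactly like the embryos. Inspect scores tree by tree, and give low-scoring groups their own fifth-percentile cutoff. Meanwhile, leave both families unclassified.

Answer 3: Count those failing a cutoff that their mother's replicates support. Embryos scoring like her replicates provide no evidence of foreign pollen.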